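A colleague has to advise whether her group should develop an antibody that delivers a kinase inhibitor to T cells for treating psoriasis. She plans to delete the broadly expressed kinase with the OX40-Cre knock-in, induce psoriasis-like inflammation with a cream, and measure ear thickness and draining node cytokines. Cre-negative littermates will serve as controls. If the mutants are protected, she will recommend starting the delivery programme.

The recommendation depends on which cells confer the protection, and littermate controls cannot reveal that. This knock-in recombines a Rosa26 reporter in the epidermis and hair follicles of healthy adults. Her kinase may disappear from keratinocytes as well, and a drug delivered to T cells would not reproduce a benefit arising there. Node cytokines offer no independent support, since the node responds to the skin it drains.

Before applying any cream, she should sort keratinocytes, T cells and B cells from both genotypes and run quantitative PCR for the deleted and intact alleles. Deletion in B cells or Cre-negative animals suggests a germline event. A deleted band in an ear biopsy does not establish one.

If keratinocytes are recombined, she should first try reconstituting irradiated Cre-negative hosts with mutant or control marrow, and mutant hosts with wild-type marrow. Protection that travels with mutant marrow implicates blood-derived cells, without singling out T cells. The group should fund the deletion measurements now and defer the delivery programme until the protection has been traced.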